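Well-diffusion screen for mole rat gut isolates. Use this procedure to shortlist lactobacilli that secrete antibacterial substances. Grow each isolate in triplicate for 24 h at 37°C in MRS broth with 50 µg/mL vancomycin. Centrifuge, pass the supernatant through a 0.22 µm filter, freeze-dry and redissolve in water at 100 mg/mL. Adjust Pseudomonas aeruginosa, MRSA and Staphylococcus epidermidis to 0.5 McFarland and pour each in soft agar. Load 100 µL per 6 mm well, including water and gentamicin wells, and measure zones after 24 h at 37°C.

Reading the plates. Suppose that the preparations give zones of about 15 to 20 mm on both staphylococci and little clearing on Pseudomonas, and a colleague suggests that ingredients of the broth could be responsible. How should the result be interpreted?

MRS contains roughly 50 mg/mL of solids, so redissolving at 100 mg/mL concentrates it about twofold. At that strength, its acetate, citrate, Tween and salts are unlikely to clear 15 to 20 mm of salt-tolerant staphylococci. Lactic acid from fermentation could contribute, but enough acid to produce such zones should also inhibit Pseudomonas.

The selective supplement matters much more. Lactobacilli resist vancomycin through altered cell wall precursors, without destroying it, and the drug largely survives incubation, filtration and freeze-drying. Each preparation could therefore contain roughly 100 µg/mL, or 10 µg per well. A standard 30 µg disc gives staphylococcal zones of about 17 to 21 mm, so this is sufficient to explain most or all of the clearing. The spectrum also fits: MRSA and S. epidermidis are normally susceptible, while the outer membrane of Pseudomonas excludes the drug. Neither water nor gentamicin wells control for this.

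The zones are most likely caused by carried-over vancomycin and cannot support a shortlist. The isolates should be regrown without antibiotic and retested beside identically processed uninoculated MRS, with and without vancomycin. Only activity from antibiotic-free cultures exceeding the plain broth control should count, with neutralised samples distinguishing acid from other secreted inhibitors.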